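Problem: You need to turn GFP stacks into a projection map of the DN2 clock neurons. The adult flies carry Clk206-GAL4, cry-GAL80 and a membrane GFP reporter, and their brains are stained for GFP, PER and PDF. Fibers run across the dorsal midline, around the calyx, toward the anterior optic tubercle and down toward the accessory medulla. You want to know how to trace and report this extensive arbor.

Likely cause: The arbor belongs to several cell types. GAL80 can fail in whole groups that express its namesake gene, and in this genotype s-LNvs and DN1as can stay labeled despite expressing CRY. Subtracting them on paper credits DN2s with their branches.

Remedy:

1. List every Clk206 cell type. Delete one only when counterstained brains show that it lacks GFP.
2. Identify each brain's labeled somata by position and PER. CRY absence is a poor criterion, since one DN2 can be weakly positive.
3. Trace unwanted cells first. PDF-positive s-LNvs ascend from the accessory medulla and end near the DN2 somata. DN1as branch around the calyx and in the posterior lateral horn, then descend beside the s-LNv tract, although that fiber is often invisible.
4. Provisionally give DN2s the remainder, typically the midline and anterior branches. Leave inseparable overlaps unassigned.
5. Confirm with a narrower, independent driver whose labeling you have also checked. Examine endpoints closely, because mixed labeling can suggest that DN2 fibers enter the tubercle when they stop short.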